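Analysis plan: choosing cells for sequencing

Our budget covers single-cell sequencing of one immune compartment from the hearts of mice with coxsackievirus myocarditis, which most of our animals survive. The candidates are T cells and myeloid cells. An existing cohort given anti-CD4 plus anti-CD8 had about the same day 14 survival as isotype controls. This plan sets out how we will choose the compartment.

T cells remain candidates, because removing both subsets can conceal harm caused by removing one. Before choosing, we will run control, CD4-depleted, CD8-depleted and doubly depleted groups together, sized for single-subset effects. Each depletion will be compared with control by log-rank test at 0.05/3. Since such concealment is not universal, corrected comparisons of double against single depletion will check for it here.

We will also analyze daily weights and survivors' cardiac virus after three weeks of sustained depletion. We will drop T cells only if confidence intervals for all three depletions exclude worthwhile effects on survival, recovery and clearance.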